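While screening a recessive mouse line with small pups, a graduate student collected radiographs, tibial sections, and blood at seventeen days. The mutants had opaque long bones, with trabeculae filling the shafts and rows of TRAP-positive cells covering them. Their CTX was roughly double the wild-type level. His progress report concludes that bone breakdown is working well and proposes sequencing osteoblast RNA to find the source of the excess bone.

The shafts are still full of bone even though osteoclasts cover it. Working osteoclasts should have cleared a marrow cavity. High CTX does not answer that concern, because it can accompany a severe resorption defect, probably through the sheer number of cells. Nor is dividing by TRAcP 5b a reliable repair, as the mutation may also hinder TRAP release.

Before sequencing, he should measure resorption itself. He should collect spleens from about six mutants and six littermates before three weeks of age, since severe mutants may die soon afterward. Each well of a 24-well plate gets one million splenocytes, 25 ng/ml M-CSF, and 50 ng/ml RANKL, with feeding on alternate days. Seven days on a mineral coating tests dissolution, and longer culture on bone slices, with medium CTX, covers collagen digestion.

He should then divide each animal's resorption by its osteoclast count from parallel wells. If osteoclasts form and the mutant/wild-type confidence interval falls below a margin chosen beforehand from wild-type variation, the report should say that resorption is defective.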